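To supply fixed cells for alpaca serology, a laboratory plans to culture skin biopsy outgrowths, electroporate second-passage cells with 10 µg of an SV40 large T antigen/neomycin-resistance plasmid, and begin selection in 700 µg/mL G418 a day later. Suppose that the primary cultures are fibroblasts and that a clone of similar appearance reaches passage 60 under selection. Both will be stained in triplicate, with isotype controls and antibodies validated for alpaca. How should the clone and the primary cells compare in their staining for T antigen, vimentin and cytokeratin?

I'll start by following the plasmid. Most of it never reaches a nucleus, and most of what does is lost as the cells divide, so prolonged G418 selection leaves cells with integrated copies. Could the resistance gene stay while the T antigen gene is broken or silenced? That can happen, but such a clone would probably senesce. Reaching passage 60 strongly favours continued expression, with spontaneous immortalization a much less likely explanation. The protein carries a nuclear localization signal, so it should accumulate in the nucleus and be accessible after fixation and permeabilization. The primary cells have no source of it.

Next I ask whether the lineage could change along the way. Skin outgrowths can contain keratinocytes, and cloning could pick out a rare one, but these cultures are fibroblasts and the clone looks like them. T antigen disables p53 and Rb without ordinarily converting fibroblasts into epithelium. Occasional transformed fibroblasts can express simple keratins, but it would take widespread expression to change the result, which I think unlikely. Vimentin filaments survive fixation and washing well, so I expect no meaningful loss there.

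I also wonder whether an oncoprotein could make the cells tumorigenic. Large T alone is generally insufficient, although further changes can accumulate over 60 passages. That would matter if live cells were put into animals, but these will be fixed for serology, where they cannot grow, and it does not alter the staining prediction.

I therefore expect nuclear T antigen staining in essentially all cells of the clone, perhaps varying in intensity, and none in the primary cells. Both should show strong, filamentous cytoplasmic vimentin, and both should be negative for cytokeratin, at the level of the isotype controls. That pattern would indicate an immortalized line that has kept its fibroblast character.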